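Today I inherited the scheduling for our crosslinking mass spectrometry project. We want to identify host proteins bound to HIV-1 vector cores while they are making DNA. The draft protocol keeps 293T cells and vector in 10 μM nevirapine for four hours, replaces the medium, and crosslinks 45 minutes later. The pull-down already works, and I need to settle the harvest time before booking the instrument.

I must measure when cDNA synthesis resumes before choosing a harvest. It may barely move for hours after the drug comes off, so our "active" cores could still be stalled. I'll run hourly early and late cDNA qPCR, plus a next-day point, on pulsed, untreated and continuously drugged plates, handled alike and normalized to one untreated sample. Unless the pulsed curve promptly clears the drugged baseline and approaches the untreated starting slope, I won't call the cores synchronized. Little is known about this lag, so I can't just guess an extra hour.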